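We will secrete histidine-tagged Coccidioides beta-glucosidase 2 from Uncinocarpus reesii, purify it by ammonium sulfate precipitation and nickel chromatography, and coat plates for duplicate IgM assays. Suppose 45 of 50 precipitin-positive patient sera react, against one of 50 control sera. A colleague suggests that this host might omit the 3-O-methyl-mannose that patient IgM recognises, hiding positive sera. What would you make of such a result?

An IgM plate assay gives a signal when antibody finds its epitope on the coated antigen. For Coccidioides beta-glucosidase 2, the classical tube precipitin antigen, much of that recognition depends on carbohydrate containing 3-O-methyl-mannose. The gene specifies the protein, but the host supplies the sugars, so the choice of host matters. Bacteria or ordinary yeast would not be expected to provide this modification, whereas Uncinocarpus reesii is a close relative of Coccidioides and a sensible candidate.

The colleague's suggestion makes a clear prediction. If the host omitted an epitope on which most patient IgM depends, most precipitin-positive sera would fail to react. Instead, 45 of 50 react. General stickiness does not explain that, because only one of 50 controls reacts with the same preparation. Missing sugar would also push the assay towards false negatives, so it could not have created this separation.

At most, a difference in glycosylation could contribute to the five missed sera, although low titres or the chosen cutoff could equally account for them. Those misses are already counted in the result. The assay does not identify the sugar chemically, but that is unnecessary for judging whether the antigen detects these patients.

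I would accept this as a successful recombinant antigen, with 90% sensitivity among precipitin-positive sera and 98% specificity against these controls, allowing for the uncertainty of 50 samples per group. The suggestion gives no reason to change the host.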